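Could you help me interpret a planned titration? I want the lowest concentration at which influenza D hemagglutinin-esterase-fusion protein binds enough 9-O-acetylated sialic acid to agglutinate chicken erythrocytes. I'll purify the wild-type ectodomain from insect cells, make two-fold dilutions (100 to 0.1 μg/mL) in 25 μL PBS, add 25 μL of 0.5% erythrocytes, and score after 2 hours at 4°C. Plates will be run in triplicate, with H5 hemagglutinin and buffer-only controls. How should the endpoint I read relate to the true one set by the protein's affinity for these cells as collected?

Your endpoint depends on receptors remaining on the cells until they settle, and wild-type HEF carries an esterase that removes the very 9-O-acetyl group it binds. Each receptor can therefore either hold a bridge or be irreversibly converted to ordinary sialic acid. Binding is weak and rapidly reversible, so it offers little protection.

Chilling slows the enzyme without stopping it. As rough estimates, your top well contains 0.7 μM esterase sites after mixing and your bottom well 0.7 nM. A million to ten million suitable receptors per cell would amount to about 30 to 300 nM. Even at one turnover per site per minute, the upper wells could strip the accessible receptors within minutes, well before the cells settle. The lowest wells may retain receptors but have too little protein to bridge cells. Intact virus can agglutinate in the cold, but it has many spikes holding on at once and supplies far less total enzyme.

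That difference in valency is a second limitation. A soluble trimer has only three sites, all at one end, and bridges cells poorly unless clustered. It therefore needs the high concentrations at which receptor destruction is fastest. The H5 control would reveal neither problem for HEF, because H5 binds sialic acid without the 9-O-acetyl group and has no esterase.

I expect the endpoint to lie well above the true one, quite possibly with buttons in every HEF well, so you would underestimate binding or miss it altogether. Titrate a catalytic serine-to-alanine mutant alongside, clustering both proteins identically through their tags if needed. To confirm receptor loss, incubate cells with wild type for 2 hours at 4°C, wash them, and test whether the mutant still agglutinates them as well as buffer-treated cells. The mutant's endpoint is the one to report, as a measure of avidity in this format.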